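A rule modelled on typical examples throws away genuine ones that are faint or unusual.

On immunoblots, the junction protein claudin-23 can run at several times its expected size in colon cells, probably because its assemblies survive detergent. Trim the membrane to the expected position, and the protein seems absent.

In metabolite mass spectrometry, a default intensity filter can keep a compound's main ion while deleting its weaker companions. Software then cannot infer the compound's mass. In both cases, being excluded looks like not existing.

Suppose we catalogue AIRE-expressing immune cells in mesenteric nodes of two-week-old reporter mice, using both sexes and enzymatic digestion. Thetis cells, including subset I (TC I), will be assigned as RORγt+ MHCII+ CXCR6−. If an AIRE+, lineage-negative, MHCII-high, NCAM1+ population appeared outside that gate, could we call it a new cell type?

The claim would rest on failing one entry requirement, which atypical members of a known class can also fail.

| Case | Requirement | Wrongly excluded |
|---|---|---|
| Blot | Expected size | High band |
| Spectrum | Minimum intensity | Weak companions |
| Node | Reporter signal | Dim TC I |

We would probably be splitting one population in two and renaming half.

TC I express so little RORγt that 40–50% are reporter-negative here. Lack of a RORγt fate-mapping label would not establish novelty, since most of these cells lack that too. Count all live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells as TC I, whatever their reporter signal. To confirm their identity, sort and sequence both reporter fractions, which should each show a TC I profile.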